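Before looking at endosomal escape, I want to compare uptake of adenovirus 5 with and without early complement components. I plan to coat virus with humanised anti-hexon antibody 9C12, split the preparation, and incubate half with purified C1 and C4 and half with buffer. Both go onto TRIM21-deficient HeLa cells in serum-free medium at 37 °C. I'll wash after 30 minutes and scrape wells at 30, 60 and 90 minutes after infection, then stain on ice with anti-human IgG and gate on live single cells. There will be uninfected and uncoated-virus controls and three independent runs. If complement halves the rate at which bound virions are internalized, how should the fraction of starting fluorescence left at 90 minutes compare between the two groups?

The complement group should retain a larger fraction of its starting fluorescence at 90 minutes. With roughly first-order uptake, its fraction will be about the square root of the buffer group's. For illustration, 25% remaining with buffer would correspond to about 50% with complement.

Staining intact cells on ice detects only the 9C12 still exposed at the surface, so signal falls as virions enter. After the wash there is little free virus to replenish it. Taking the background-subtracted 30-minute signal as each group's starting value also allows for differences in initial binding or staining.

Could the signal fall because virions detach instead? To distort the comparison, detachment would have to be fast relative to entry or differ substantially between groups. The wash removes loosely attached particles, and those remaining are held by multivalent fibre–CAR and penton–integrin contacts, with entry occurring over minutes to tens of minutes. The antibody targets hexon, leaving the fibre knobs available, and both groups share the same coated stock and handling. A small common loss would lower both fractions by the same factor, leaving their order and ratio intact.

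I therefore expect a shallower decline with C1 and C4, with the 60-minute values falling between the starting and final ones. On a plot of log fluorescence against time, the complement slope should be about half the buffer slope while both signals remain above background.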